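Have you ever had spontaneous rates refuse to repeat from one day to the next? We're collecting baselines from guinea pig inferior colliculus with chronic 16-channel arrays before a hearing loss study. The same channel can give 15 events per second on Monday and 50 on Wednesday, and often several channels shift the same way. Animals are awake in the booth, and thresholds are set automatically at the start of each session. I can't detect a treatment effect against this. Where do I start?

Start with the automatic thresholds. They follow each day's noise, so a quieter session can admit more events across several channels.

1. Plot rate against threshold in microvolts, then reprocess Monday and Wednesday with one fixed threshold per channel, around 4.5 times the noisier day's noise SD. If rates converge, keep it.
2. Look for simultaneous events across channels, which suggest chewing or movement. Check the ground, apply a median reference and exclude those periods.
3. Standardise arousal and sound with the same time of day, 15 minutes of settling and a booth microphone.

Then collect about five baselines per animal to estimate the remaining variability. If it's still large, use sorted units and sham controls. Avoid automatic thresholds after treatment too, since increased firing can raise them and hide your effect.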